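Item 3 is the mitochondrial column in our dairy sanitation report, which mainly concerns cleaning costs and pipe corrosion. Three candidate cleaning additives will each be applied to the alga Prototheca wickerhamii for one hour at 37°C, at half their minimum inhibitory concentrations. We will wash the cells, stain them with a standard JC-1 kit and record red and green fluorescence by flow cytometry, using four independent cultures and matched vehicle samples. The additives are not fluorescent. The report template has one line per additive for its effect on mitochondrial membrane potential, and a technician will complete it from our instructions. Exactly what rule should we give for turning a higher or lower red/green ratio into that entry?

The familiar reading of JC-1 comes from animal cells, where the dye crosses a bare plasma membrane, accumulates in polarised mitochondria and forms red aggregates. The ratio tracks potential only if dye delivery is comparable between samples. Red emission depends steeply on local concentration, so taking a ratio does not cancel differences in loading.

Some objections to using it in an alga do not apply. Prototheca lacks chlorophyll, so there is no strong red chloroplast background. The additives are not fluorescent, washing reduces direct interference with the dye, and 37°C is tolerable for this species. Four independent cultures with matched vehicles are adequate to show a substantial, reproducible shift.

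Dye access is the serious weakness. Prototheca has a tough, poorly permeable wall, and the treatments are cleaning additives, which may well act on walls and membranes. Half the inhibitory concentration does not guarantee an intact envelope, and washing does not reverse damage. A leakier wall could admit more JC-1 and raise the ratio with mitochondria unchanged, or even partly depolarised. Conversely, a depolarised plasma membrane could reduce uptake and lower the ratio without any mitochondrial effect. Vehicle samples experience neither change, and replication would simply reproduce the bias.

Nothing described separates these explanations from a real change in potential. Even an uncoupler control would show only that the stain can respond, without establishing equal loading after each additive. Proper validation would be disproportionate for a report about costs and corrosion, but the template must not turn an ambiguous signal into a physiological finding.

Instruct the technician to enter “JC-1 red/green ratio [higher/lower/not clearly different] versus vehicle; effect on mitochondrial membrane potential not determined.” Use higher or lower only when the 95% confidence interval for the four paired log ratios excludes zero. Never translate this into hyperpolarisation, depolarisation or no effect. Altered dye uptake is an unproven risk, but I am confident this design cannot exclude it.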